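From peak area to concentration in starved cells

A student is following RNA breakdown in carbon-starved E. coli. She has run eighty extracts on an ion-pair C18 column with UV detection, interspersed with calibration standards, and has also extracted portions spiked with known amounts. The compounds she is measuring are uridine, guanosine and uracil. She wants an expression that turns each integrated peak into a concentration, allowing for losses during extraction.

The usual approach takes integrated area as proportional to concentration, and it fails if some analyte spreads outside the integration window.

Absorbance is linear in concentration, so at fixed flow and injection volume a standard gives area kc, where k is the calibration slope. If extraction retains a fraction r and integration captures a fraction f, a sample gives A = kfrc.

For ppGpp, f can drop after 30–50 extract injections, apparently because divalent metals collect on the column and bind its phosphates. That is why ppGpp work needs regular flushing with 50 mM EDTA at pH 8.0.

Uridine, guanosine and uracil carry no phosphate groups. This mechanism therefore does not apply, and for resolved peaks we can take f = 1 with ordinary column care.

A spike added before extraction suffers the same losses as the analyte, which gives r = (spiked area − unspiked area) / area of the same amount of pure standard.

Rearranging yields c = A / (kr). She should apply this with each compound's own slope and recovery, then multiply by any dilution factor.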